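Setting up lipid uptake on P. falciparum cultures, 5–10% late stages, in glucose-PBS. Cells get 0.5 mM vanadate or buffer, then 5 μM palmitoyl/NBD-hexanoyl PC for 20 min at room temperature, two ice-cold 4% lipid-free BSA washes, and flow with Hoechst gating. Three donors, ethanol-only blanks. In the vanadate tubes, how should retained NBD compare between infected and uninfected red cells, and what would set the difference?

BSA removes NBD-PC from the outer leaflet, so retained fluorescence mainly represents probe that has moved inward. PC is a poor substrate for the aminophospholipid flippase, and vanadate suppresses ATP-driven transport. Passive PC movement in normal red cells takes hours, so they should internalise only a few percent or less of their bound probe in 20 minutes. Late-stage infection makes transbilayer movement faster and adds internal membranes that can take up the lipid.

Parasite-induced solute channels offer a competing route. However, this roughly 770 Da lipid resides mostly in membranes and aggregates, with free monomer at perhaps tens of nanomolar. One cell volume at that concentration holds only a few thousand molecules. Even at one volume per minute, generous for such a bulky solute, channels would admit tens of thousands. By comparison, 5 μM probe at an assumed 10^8 cells per mL supplies about 3 × 10^7 molecules per cell. If a third inserts, flipping just 1% delivers 10^5, and faster scrambling delivers far more. On these rough figures, channels are unlikely to dominate.

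Vanadate also inhibits the calcium pump, which could trigger scrambling artificially. Glucose-PBS has no added calcium, however, so there is little to enter, and wholesale activation is unlikely. Nor should extraction saturate, since 4% BSA is about 600 μM, over a hundred times the probe concentration.

Hoechst-positive late stages should therefore retain clearly more NBD than uninfected cells in the same vanadate tube, after subtracting each gate's ethanol blank. The difference should mainly reflect faster vanadate-insensitive, scramblase-like movement across the host membrane, with parasite membranes helping to retain what enters. Its size is a measure of net internalisation rather than a pure scramblase rate constant.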